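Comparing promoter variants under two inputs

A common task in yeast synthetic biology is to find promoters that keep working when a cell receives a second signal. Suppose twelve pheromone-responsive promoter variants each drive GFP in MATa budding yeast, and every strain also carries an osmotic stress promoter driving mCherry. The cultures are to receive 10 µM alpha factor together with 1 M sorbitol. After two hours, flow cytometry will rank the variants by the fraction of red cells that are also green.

Replace the sorbitol with 0.75 M KCl. Although sorbitol alone is well tolerated, with this much pheromone it can kill about a third of cells in two hours, roughly five times the loss in KCl. Dead cells stop making GFP and can fluoresce red, so good promoters appear to fail. Because strains may differ, stain a sample of each doubly treated culture with 0.01% methylene blue, count several hundred cells, and divide blue cells by the total. Rank the variants on living cells only, identified independently of both reporters, and report the fraction excluded.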